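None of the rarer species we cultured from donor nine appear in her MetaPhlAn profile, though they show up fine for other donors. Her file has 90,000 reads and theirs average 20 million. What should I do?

You need more reads for donor nine. At 90,000 she has less than 0.5% of the others' depth, so a species at 0.1% contributes only about 90 reads, few if any of which will hit MetaPhlAn's markers.

First compare your file with the facility's read count and your filtering logs. If the facility reports millions, look for an incomplete download, unmerged lanes or heavy losses during trimming or host removal. If the raw count was low, ask them to check the undetermined reads for her index, since a sample sheet error only needs demultiplexing again.

Otherwise, resequence the library to about 20 million reads if its concentration and size profile are good. If they are poor, make a new library, re-extracting if necessary.

Meanwhile, leave her profile out of comparisons and keep the isolates, as their absence at this depth says nothing against your cultures.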